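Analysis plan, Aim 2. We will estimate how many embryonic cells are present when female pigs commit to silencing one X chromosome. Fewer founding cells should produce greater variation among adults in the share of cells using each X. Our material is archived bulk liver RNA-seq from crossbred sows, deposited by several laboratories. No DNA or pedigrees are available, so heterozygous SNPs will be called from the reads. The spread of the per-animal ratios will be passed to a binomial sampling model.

X-inactivation unbalances only the X, yet some public libraries are unbalanced on autosomes too, even after reference-bias filtering. Retaining them would inflate the variance and make the founding cell number too small, however precise each X estimate appeared.

We will therefore process the X and the two autosomes nearest it in size identically in every sow. After correcting mapping bias, we will require ten reads per allele, retain each gene's deepest SNP, and discard sites whose mean reference fraction across sows falls outside 0.40–0.60. Pseudoautosomal and escape regions will be masked. Reference fractions will be folded as x = max(r, 1 − r). For each chromosome with at least ten SNPs, we will fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ between 0.5 and 1.

A sow will enter the binomial model only if both autosomal estimates are below 0.60. Because this cutoff is empirical, we will verify that most of our autosomal fits lie within 0.50–0.60. Our report will note that mild skew is poorly resolved and near-complete skew is missed.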